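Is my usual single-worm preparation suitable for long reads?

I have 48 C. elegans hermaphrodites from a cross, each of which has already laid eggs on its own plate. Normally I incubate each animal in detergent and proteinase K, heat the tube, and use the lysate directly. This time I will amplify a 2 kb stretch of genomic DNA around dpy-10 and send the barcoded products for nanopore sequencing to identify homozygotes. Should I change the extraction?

You can keep your usual extraction. Warm detergent and proteinase K lysis becomes a concern when you need intact RNA, as in full-length cDNA sequencing. RNA can fragment during that incubation while its yield stays normal, so for such work you would bead-mill undigested worms in guanidine buffer and then purify on a column.

Your template is genomic DNA. The state of the RNA has no bearing on the genotype, and digestion routinely releases DNA long enough for a 2 kb PCR. Reading the product on a nanopore instrument does not change that.

Put each worm in your normal volume of lysis buffer, check that it went in, and incubate at 60°C for an hour. Heat at 95°C for 15 minutes so that the proteinase K cannot attack the polymerase. Amplify a little lysate with a proofreading enzyme, including a known wild-type worm and a no-template control. Check the products on a gel, then clean, barcode and sequence them. Keep the plates whose mothers show only the desired allele.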